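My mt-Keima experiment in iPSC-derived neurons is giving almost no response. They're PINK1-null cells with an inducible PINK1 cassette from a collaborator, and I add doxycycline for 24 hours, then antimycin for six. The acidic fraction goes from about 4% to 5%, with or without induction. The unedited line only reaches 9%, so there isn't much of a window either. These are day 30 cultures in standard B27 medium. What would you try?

I would switch to antioxidant-free B27 and add oligomycin. The weak response in the unedited line suggests that your conditions are the main limit, although they could also be hiding a silent cassette. These are the causes I would consider, in order:

1. The stimulus is too weak. With antimycin alone, ATP synthase can run backwards and sustain the membrane potential, while the antioxidants in B27 blunt the damage. Change to antioxidant-free medium 24 hours beforehand, then use 1 µM each of antimycin and oligomycin.

2. Six hours is too early. Neurons with endogenous Parkin deliver mitochondria to lysosomes slowly. Read at 6, 16 and 24 hours, with a viability dye.

3. The cassette has been silenced, which is common after differentiation. Try 1 µg/mL fresh doxycycline for 48 to 72 hours, keep it in during treatment, and compare transgene mRNA in neurons and iPSCs. If only the iPSCs induce, deliver PINK1 by lentivirus after differentiation.

4. The readout is missing events. Dissociation for flow loses neurites and fragile cells, so try imaging attached neurons and scoring acidic area per soma. Keep them live, because fixation destroys the pH gradient.

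The quickest way to separate these is a phospho-Ser65 ubiquitin blot of unedited, uninduced and induced neurons, with and without six hours of both drugs in the new medium. Check depolarization with TMRM in spare wells. A signal only in unedited cells points to the cassette, while a good signal in both unedited and induced cells points to timing, Parkin or the readout. If all are weak, try 10 µM CCCP as a positive control.

If phospho-ubiquitin is strong but Keima barely moves by 24 hours, modest Parkin expression should widen the window, or you can use phospho-ubiquitin itself to measure rescue. Include a well with 100 nM bafilomycin A1 for the last few hours to set the acidic gate, since a misplaced gate can hide a small response.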